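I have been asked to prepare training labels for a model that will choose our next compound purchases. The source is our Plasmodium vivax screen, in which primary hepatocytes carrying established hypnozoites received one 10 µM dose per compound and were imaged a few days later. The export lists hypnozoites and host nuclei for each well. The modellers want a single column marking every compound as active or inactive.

What would "inactive" mean here? A damaged hypnozoite stays countable until cleared, and clearance appears to need healthy hepatocytes. A selective compound dosed into its toxic range can therefore leave a normal count, and I would be teaching the model to avoid it.

I will label wells with roughly 20% or greater nuclei loss as unresolved, whatever their parasite counts, and request tenfold and hundredfold dilutions. Only reproducible inhibition without nuclei loss earns "active". Most will probably prove nonselective, but the yield is unknown, so these compounds stay out of training until retested.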